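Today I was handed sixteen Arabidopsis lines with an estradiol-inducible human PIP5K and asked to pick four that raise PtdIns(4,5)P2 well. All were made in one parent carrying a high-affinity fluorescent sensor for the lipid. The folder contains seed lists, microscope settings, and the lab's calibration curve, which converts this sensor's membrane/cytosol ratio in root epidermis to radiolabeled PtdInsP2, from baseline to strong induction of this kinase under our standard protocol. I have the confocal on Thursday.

My first question is whether a root that shows no recruitment could still be full of the lipid. That happens with PH(PLC)-CITRINE, which can sit in the cytosol while a human kinase converts much of the PtdInsP to PtdInsP2. With that probe, or an untested one, I would need lipid measurements on every line.

But this sensor has been calibrated against the lipid itself, with the same kinase, tissue, and induction, across the range I need. It detects this enzyme's product. I can therefore screen by imaging as planned.

1. I will grow all sixteen lines and the parent to the age given in the standard protocol, so that the curve applies.
2. I will split each between estradiol and solvent, using the standard dose and duration. Staggering the start times will give every root the same exposure.
3. I will code the plates and image several roots per treatment in the specified epidermal zone, using the saved settings and avoiding saturated pixels.
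4. After subtracting background, I will divide membrane intensity by cytosolic intensity in each cell. I will average within each root, because cells from one root are not independent replicates.
5. I will convert those ratios with the curve and divide the induced value by the mock value for each line. Anything above the calibrated range gets recorded simply as high.
6. I will set aside lines whose mock values exceed the parent's, since they may be leaky, and rank the rest by their increase beyond the parent's response.
7. I will repeat the leading candidates from a fresh sowing and hand over the four most consistent.

My handover note will mention that the kinase also uses up PtdIns4P, which matters when interpreting phenotypes. The selection itself needs no new radiolabeling, and Thursday's booking stands.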